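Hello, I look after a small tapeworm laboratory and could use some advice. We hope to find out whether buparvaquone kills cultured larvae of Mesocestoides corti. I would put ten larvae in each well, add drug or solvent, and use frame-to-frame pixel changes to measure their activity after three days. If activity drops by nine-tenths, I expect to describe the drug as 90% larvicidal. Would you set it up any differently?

Your larvicidal figure would come entirely from movement. In newly excysted Italian-strain Fasciola hepatica, buparvaquone cuts movement by about 90% while most juveniles stay viable. That need not carry over to tapeworms, but if it does, you would badly overstate killing.

Call the pixel result motility inhibition. Then wash those larvae and try 0.5 µg/mL fluorescein diacetate plus 4 µg/mL propidium iodide, for 20 minutes in the dark at 37°C. Adjust the stain until solvent controls are green (viable) and heat-killed controls red (dead). Reserve "larvicidal" for red-only counts that exceed solvent controls across replicates.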